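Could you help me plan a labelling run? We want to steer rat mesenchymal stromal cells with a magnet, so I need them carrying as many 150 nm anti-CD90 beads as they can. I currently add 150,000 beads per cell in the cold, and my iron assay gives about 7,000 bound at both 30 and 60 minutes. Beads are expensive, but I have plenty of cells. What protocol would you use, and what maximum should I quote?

Spend your beads on successive fresh batches. One incubation can leave cells at a third to a half of capacity, perhaps because the few beads with well-presented antibody get used up. Your supernatant may therefore be rich in beads yet nearly useless, so don't recycle it for loading.

Prepare five tubes, each with a million cells in 100 µL of cold PBS/BSA, and give them one, two, three, four or five rounds. For every round, add your usual dose, hold at 4°C for 30 minutes with occasional gentle mixing, then spin for 10 minutes at 300 × g and remove the supernatant. Finish with two washes and read iron against bead standards containing cells. Quote the value where the series stops climbing, and adopt the fewest rounds that reach it.

Treat CD90-negative cells identically so that sticking isn't mistaken for gain. Support for this approach is limited, and extra rounds also add dose and time, so include one incubation matching both totals. If your present cells already steer well enough, you needn't load them maximally.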